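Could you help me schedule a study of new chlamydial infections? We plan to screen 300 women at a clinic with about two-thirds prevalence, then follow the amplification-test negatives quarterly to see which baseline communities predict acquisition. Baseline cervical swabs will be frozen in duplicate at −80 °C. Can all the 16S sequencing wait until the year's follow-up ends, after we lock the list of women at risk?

Most people would ask about deterioration in storage, but a year at −80 °C is fine for community profiling.

My concern is that one negative result will certify someone as free of a condition that most of her fellow recruits have. In such a population, the few cases that a test misses land in a small pool of negatives and form a sizeable part of it. A very sensitive assay can still miss, probably because the burden is low or the swab samples the wrong spot.

With 95% sensitivity and near-perfect specificity, about ten of your 200 infected women will join the 100 uninfected ones. Any who test positive at three months will look like new cases, and a community already altered by infection could seem to predict acquiring it.

Your baseline libraries can expose some of them. At this prevalence, chlamydial reads in test-negative women can mostly be missed infections, although the evidence is still sparse. The diagnostic's lower detection limit is no reason to delete them.

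So sequence the baseline swabs early, and lock the list afterwards. Check that your database assigns Chlamydia trachomatis, and search every library. Allow time for replicate, specific qPCR on the separately extracted duplicate swab of each discordant woman, with blanks and double-negative women to measure background. Refer confirmed cases for clinical review, reclassify them as infected at baseline and remove them from the at-risk list, keeping the original list for a sensitivity analysis.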